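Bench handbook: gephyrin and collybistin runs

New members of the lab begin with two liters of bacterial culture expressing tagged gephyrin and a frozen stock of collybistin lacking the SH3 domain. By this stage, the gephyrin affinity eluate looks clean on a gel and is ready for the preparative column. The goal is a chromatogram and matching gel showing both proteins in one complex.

1. Save two gephyrin pools, at apparent masses near 1.2 MDa and 315 kDa. This choice can decide the outcome, because the trimers that one would normally keep give no column-stable complex in plain buffer.
2. Dissolve dried Folch fraction I in buffer with 1% dodecyl maltoside (DDM). Brain lipid lets trimers assemble, while detergent alone should not.
3. Set up each pool with collybistin, both with and without lipid, at about 17 µM per component. Four tubes separate the effects of pool and lipid.
4. Leave them on ice for 30 minutes to assemble, then spin out debris.
5. Use Superose 6 in reducing Tris, pH 7.5, with 150 mM NaCl. Add 0.01% DDM for lipid samples to maintain micelles.
6. Compare void heights and band distributions. Expect the most complex from oligomers with lipid, and roughly similar amounts from oligomers without lipid and trimmed-down trimer fractions with lipid.
7. Inject each protein separately with micelles, since lipid itself shifts collybistin.
8. Record the size as apparently above 5 MDa, because void elution gives neither true mass nor stoichiometry.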